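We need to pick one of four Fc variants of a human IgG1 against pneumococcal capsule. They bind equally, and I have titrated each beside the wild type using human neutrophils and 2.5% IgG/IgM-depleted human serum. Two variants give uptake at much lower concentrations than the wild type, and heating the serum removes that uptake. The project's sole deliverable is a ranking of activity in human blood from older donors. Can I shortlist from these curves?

Rank the variants on your human serum curves, dividing the wild-type concentration by the variant concentration that gives equal uptake. Report a lower bound if the wild type never reaches that level. Human serum can exaggerate a mutant's advantage when the results are used to plan mouse protection, because the wild type may work better with mouse complement. Your question concerns only human blood, so you already have the right complement, and mouse serum would add nothing. Confirm the two finalists in 5% normal human serum, which contains natural antibodies.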